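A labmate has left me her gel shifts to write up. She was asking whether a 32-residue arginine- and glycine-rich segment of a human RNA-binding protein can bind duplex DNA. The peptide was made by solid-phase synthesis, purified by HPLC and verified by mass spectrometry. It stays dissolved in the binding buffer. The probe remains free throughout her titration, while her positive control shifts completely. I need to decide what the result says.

A missing shift would worry me if this material had come from bacteria, because host RNA can follow an RNA-binding protein through purification and conceal its affinity for DNA. This peptide was chemically synthesised, so it never met cellular RNA, and an RNase pretreatment would have nothing to remove. I'll read the gels normally. After checking the peptide concentration and comparing free probe across lanes, I'll report no detectable binding to this duplex over the tested range, giving the buffer conditions. That conclusion applies to the isolated segment only.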